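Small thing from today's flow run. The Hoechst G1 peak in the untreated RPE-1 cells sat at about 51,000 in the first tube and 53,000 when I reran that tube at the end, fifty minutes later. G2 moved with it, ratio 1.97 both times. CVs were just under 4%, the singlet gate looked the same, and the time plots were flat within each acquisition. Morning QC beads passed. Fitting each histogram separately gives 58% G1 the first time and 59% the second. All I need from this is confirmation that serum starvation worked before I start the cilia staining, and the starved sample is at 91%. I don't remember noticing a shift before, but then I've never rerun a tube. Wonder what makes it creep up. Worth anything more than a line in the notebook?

No, a line in the notebook is enough. A 4% shift with an unchanged G2/G1 ratio, tight CVs and the same fitted fractions doesn't affect your conclusion. Going from 58 or 59% to 91% G0/G1 shows that the starvation worked, so go ahead with the cilia staining.

The creep is most likely Hoechst continuing to equilibrate with the DNA as the tube sits, especially if it warmed up. Slight instrument drift could also do it. Either scales both peaks together, and fitting each histogram separately already takes care of that. If you ever need fixed gates across tubes, keep the cell density, dye concentration, staining time and temperature matched.

You could write, "G1 peak rose from 51,000 to 53,000 over 50 minutes, ratio 1.97 both times, G1 58% and 59% by separate fits, starved sample 91%."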